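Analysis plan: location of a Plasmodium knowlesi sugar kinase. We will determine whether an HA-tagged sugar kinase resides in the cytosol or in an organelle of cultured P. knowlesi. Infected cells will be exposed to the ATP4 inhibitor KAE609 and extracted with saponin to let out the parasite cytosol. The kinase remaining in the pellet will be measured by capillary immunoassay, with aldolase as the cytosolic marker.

The assignment will rest on a dose comparison, because aldolase loss does not establish that the cytosol has emptied. In P. falciparum, aldolase can vanish at 100 nM KAE609, yet at least one cytosolic enzyme is only partly released at that dose. It leaves completely at 1 µM, where mitochondrial and apicoplast signals remain strong. We will test whether P. knowlesi behaves similarly, starting from the P. falciparum conditions.

1. We will use synchronized trophozoites in normal-sodium medium, since P. falciparum rings and low-sodium-adapted parasites do not become saponin-sensitive. P. knowlesi has a shorter cycle, so we will choose by morphology the stage matching a 30–34 h P. falciparum trophozoite.

2. A pilot extraction must show that our saponin lot releases aldolase only after drug treatment.

3. Aliquots of 1 × 10^7 infected cells will receive 0, 100 nM or 1 µM KAE609 for 2 h, followed by 0.05% saponin and two PBS washes.

4. Each pellet will be assayed for the kinase, aldolase and the membrane protein EXP2, which should be retained throughout. Mitochondrial and apicoplast markers will show whether the organelles withstand extraction in this species.

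5. Dilutions of the untreated pellet will be included in the same run. If aldolase becomes undetectable before the kinase does, we will improve the aldolase assay before accepting a missing peak.

6. If aldolase persists after treatment, we will review staging and saponin before considering more drug.

Provided these controls pass, the 1 µM pellet will be the primary endpoint. Kinase retained there will count as a possible organellar or membrane pool, even if its peak has shrunk. We will then image it with organelle markers and look for a dose plateau before reporting a percentage. If the kinase is absent at 1 µM, we will report cytosolic behavior regardless of any peak at 100 nM.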